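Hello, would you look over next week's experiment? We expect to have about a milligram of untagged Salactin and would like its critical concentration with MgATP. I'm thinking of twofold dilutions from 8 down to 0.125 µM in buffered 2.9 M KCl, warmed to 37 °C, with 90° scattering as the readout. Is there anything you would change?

Yes, add PEG 8000 to a final 17.6% in every scattering sample. In the buffer you propose, Salactin can read no higher than the blank despite pelleting with ATP. With PEG it forms long bundles, and the threshold you measure comes close to that from PEG-free pelleting.

Move the stock into ATP-free 2.9 M KCl buffer and quantify it by BCA. Add a few extra dilutions near 1 µM, where the bend should be. Mix in the PEG and 3 mM MgATP, give the samples three hours at 37 °C, and read at 315 nm. Run ADP and buffer-only controls with identical PEG and salt to catch aggregates or crystals. Once the blanks are subtracted, the start of the rise is your estimate.

Save enough protein for a parallel series with 2.5 mM MgATP and no PEG. Incubate it the same way and pellet at 436,000 × g for 30 minutes at 37 °C. Expect scattering to be lower by about 0.1 µM, and report the pair as apparent critical concentrations.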